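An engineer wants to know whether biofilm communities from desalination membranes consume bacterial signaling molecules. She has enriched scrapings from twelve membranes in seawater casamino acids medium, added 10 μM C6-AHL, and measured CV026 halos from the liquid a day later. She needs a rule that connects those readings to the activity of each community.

An observed loss of color combines the community's effect with the medium's. Seawater casamino acids medium can remove the entire halo by itself, leaving nothing for cells to reduce. Subtracting a colorless blank cannot recover that information, so the liquid must change.

It follows that she should grow each community as before, pellet it, discard all medium and resuspend in phosphate-buffered saline with 10 μM C6-AHL. After overnight shaking at 30°C, a reduced halo suggests removal by cells only if the same solution, incubated without cells, still produces strong purple.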